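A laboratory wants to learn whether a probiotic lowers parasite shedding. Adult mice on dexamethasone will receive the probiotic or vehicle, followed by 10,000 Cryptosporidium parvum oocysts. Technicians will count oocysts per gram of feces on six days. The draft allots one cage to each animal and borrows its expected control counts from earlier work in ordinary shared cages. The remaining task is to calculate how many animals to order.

House the mice in fours, separating them only for about ten minutes to collect pellets. The reason follows from how counts arise.

Let control output be μ, and let treatment leave a fraction f. Well above the detection limit L, the log difference between arms is log(1/f). However, the assay can resolve a drop of at most log(μ/L).

Housing changes μ. Isolation can cut it severalfold to tens of times and leave roughly two mice in five without detectable shedding. As μ approaches L, the measurable difference disappears, however independent the animals are.

Grouping has a calculable cost. For m cagemates with variance σ² and correlation ρ, the cage mean has variance

[mσ² + m(m − 1)ρσ²]/m² = (σ²/m)[1 + (m − 1)ρ].

For fours, therefore, multiply the independent sample size by 1 + 3ρ, trying several values of ρ. Randomize whole cages and compare cage averages of each mouse's log(mean count + 1), including nonshedders.

The housing effect's size rests on thin evidence, so estimate μ and σ² from a pilot housed in fours.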